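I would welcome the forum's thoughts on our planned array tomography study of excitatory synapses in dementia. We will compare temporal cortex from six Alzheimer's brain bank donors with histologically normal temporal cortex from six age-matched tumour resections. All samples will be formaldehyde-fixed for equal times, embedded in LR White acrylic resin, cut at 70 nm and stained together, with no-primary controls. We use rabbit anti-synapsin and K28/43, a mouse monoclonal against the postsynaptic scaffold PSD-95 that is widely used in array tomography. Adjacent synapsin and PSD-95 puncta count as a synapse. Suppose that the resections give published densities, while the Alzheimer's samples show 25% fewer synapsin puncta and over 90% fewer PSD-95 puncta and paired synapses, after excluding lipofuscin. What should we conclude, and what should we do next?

Taken literally, these counts describe cortex that retains three quarters of its presynaptic terminals but under a tenth of its excitatory postsynaptic sites. Most cortical synapses are excitatory, so spared inhibitory terminals cannot fill that gap. Alzheimer's synapse loss is generally measured in tens of percent, making such wholesale orphaning unlikely. The paired count adds no confirmation, because it must collapse whenever PSD-95 detection does.

The two sets of tissue part company before fixation. A resection can reach formaldehyde within minutes, whereas donor cortex passes through the terminal illness and usually hours of postmortem delay. During that time acidity rises, proteases act and postsynaptic proteins can be cleaved or rearranged. Equal fixation then preserves whatever state each sample has reached. Diagnosis is therefore completely confounded with tissue history.

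Embedding, sectioning and staining are shared, and the resections give expected densities, so a bad reagent or general resin problem is improbable. Lipofuscin has been excluded, and no-primary controls reveal false signal but cannot reveal missing signal.

At the antibody step, however, the earlier difference could matter greatly. K28/43 recognises a single epitope, and its loss or masking could make a surviving synapse invisible while synapsin still stains. Its wide use does not establish that the epitope survives in these donors. This is a plausible risk, not a demonstrated mechanism, but it makes a testable prediction: autopsy cortex without dementia should lose the signal too.

The result should not be reported as 90% synapse loss. A postmortem detection failure is the most likely reading, and even the 25% synapsin reduction cannot yet be assigned to disease. The next step is to stain neurologically normal donors from the same bank, matched for age, postmortem delay and tissue pH, alongside the existing samples, adding an antibody to a different PSD-95 epitope. If K28/43 also fails in those controls while the second antibody reveals paired puncta, the comparison should be rerun with that antibody. Only a deficit that persists against well-stained autopsy controls should be attributed to Alzheimer's disease.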